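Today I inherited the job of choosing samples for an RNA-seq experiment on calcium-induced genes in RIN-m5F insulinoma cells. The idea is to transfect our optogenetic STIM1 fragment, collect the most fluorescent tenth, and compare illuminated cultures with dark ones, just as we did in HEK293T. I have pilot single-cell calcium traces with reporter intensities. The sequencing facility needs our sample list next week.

Our gene list depends on the collected cells actually admitting calcium. With only native Orai available, high actuator expression can weaken responses in a β-cell line, whatever happened in HEK293T. We might sequence cells that hardly respond. I cannot assume this applies to RIN-m5F, so I will graph the pilot's (F − F0)/F0 against reporter level, from faintest to brightest, keeping flat traces. If responses fall, I will co-express Orai from the actuator's species, which should make brightness largely irrelevant, and verify recovery in bright cells before booking sequencing.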